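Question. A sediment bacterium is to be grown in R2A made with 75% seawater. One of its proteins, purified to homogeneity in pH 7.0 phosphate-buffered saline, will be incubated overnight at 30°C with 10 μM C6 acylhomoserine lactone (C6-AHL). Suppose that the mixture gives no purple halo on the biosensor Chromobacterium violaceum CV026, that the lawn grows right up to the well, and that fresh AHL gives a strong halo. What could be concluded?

Model answer. Killing of the biosensor is the obvious concern, but the intact lawn excludes it. More generally, a vanished response can be credited to a sample only if the surrounding solution would have preserved it. Seawater R2A would not, since it can eliminate this halo with no cells present. That is why cells grown in it are transferred to buffer for the assay.

To have that effect, though, the medium must be in the tube. Purification leaves it behind, and the AHL spends the night in neutral saline, which supports the assay. The ordinary reading therefore holds: the protein quenches the response and is a candidate degrading enzyme, though sequestration of C6-AHL or nonlethal interference with the biosensor remains possible.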